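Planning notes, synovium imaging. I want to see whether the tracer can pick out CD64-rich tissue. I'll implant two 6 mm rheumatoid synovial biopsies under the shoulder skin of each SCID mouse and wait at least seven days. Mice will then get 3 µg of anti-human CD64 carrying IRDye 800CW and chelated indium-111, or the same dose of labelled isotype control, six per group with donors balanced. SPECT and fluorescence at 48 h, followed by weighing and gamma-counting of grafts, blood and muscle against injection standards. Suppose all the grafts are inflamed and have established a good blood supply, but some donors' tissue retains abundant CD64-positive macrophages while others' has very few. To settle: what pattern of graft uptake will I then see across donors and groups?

Intact IgG reaches a graft through its blood supply and leaks into the tissue, particularly where vessels are inflamed. Unbound antibody exchanges with plasma and lymph, whereas antibody bound to CD64 is retained. If it is internalised, the chelated indium stays trapped in the cell. Uptake at 48 h is therefore a delivery background plus a component that depends on the target.

Could vascularity alone produce the signal? It will give every graft some counts, since plenty of IgG is still circulating at 48 h. But the isotype has the same size, labels and dose, and enters tissue from the same donors, so it measures that background. All the grafts are also inflamed and well perfused, including those with few macrophages. Delivery alone would therefore not produce an excess confined to anti-CD64 in CD64-rich tissue.

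I expect the highest uptake with anti-CD64 in macrophage-rich grafts, clearly above the same donors' isotype values. In CD64-poor grafts, anti-CD64 should fall to near the isotype level. Isotype uptake should be modest, probably above muscle, and vary much less between donors. SPECT and fluorescence should broadly agree, with gamma counts giving the firmest numbers.

I will report percent injected dose per gram and graft-to-blood ratios, averaging the two grafts in each mouse, and plot each donor's excess over isotype against CD64 staining. That excess should rise with CD64 abundance.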